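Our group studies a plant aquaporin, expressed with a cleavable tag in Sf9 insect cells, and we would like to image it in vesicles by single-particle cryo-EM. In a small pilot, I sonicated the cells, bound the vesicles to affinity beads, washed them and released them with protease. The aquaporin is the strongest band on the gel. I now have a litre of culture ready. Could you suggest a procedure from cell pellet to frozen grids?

Cell-derived vesicles can image poorly even after thorough affinity purification, probably because residual proteins, protease and small fragments add background throughout the ice. Your most useful addition is therefore a sizing column. Vesicles are excluded from its beads and emerge first, ahead of the smaller material. Centrifugal filtration is an unreliable replacement because it concentrates all species above the cutoff together.

1. Sonicate roughly 20–25 g of cells in 50 mM HEPES pH 7.4 and 300 mM KCl, staying at 4 °C throughout.
2. Centrifuge for 15 minutes at 12,000g. Pass the supernatant through a 0.8 µm filter and 10 ml of Q-Sepharose, keeping the flowthrough.
3. Capture on your beads with 0.5 mM fluorinated fos-choline-8, well under its critical micelle concentration of about 3 mM. Wash generously, release with protease and set a little aside.
4. Take the rest down to 0.5 ml in a 100 kDa regenerated-cellulose concentrator, and clarify at 10,000g for 2 minutes.
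5. Load a Superose 6 Increase 10/300 equilibrated in elution buffer. Keep the void peak, expected near 8.5–9 ml. Examine later fractions if the yield is low, as very small vesicles may run there.
6. Reduce the pool to about 30 µl in a 0.5 ml, 100 kDa device, put it on ice and proceed immediately.
7. Glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, trying some with ultrathin continuous carbon.
8. Apply 2.5 µl at 4 °C and 100% humidity. Wait 5 seconds, blot for a range of times from 2 to 5 seconds and plunge into liquid ethane. One application may be enough.

Treat these as starting values, since neither recovery nor benefit is established for your system. Freeze the reserved eluate at the same vesicle concentration, and compare contrast, spread and class averages in similarly thick ice. Drop the column only if that sample performs equally well. A dominant void peak cannot settle the question, because scattering exaggerates vesicle absorbance.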